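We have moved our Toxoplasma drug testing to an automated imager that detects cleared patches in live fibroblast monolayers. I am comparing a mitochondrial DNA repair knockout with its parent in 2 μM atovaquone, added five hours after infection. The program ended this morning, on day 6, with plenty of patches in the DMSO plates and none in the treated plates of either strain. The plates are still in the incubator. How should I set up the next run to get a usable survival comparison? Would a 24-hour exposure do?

Keep the current treated plates going, with the drug on. Your imager detects clearing, so it reports zero both for dead parasites and for survivors growing too slowly to open a hole. A repair knockout can be in the second state on day 6. A 24-hour exposure would measure recovery after washout, which is a different property.

1. Save today's DMSO counts as your denominators, before those plaques merge.
2. Designate a treated plate as a spare and inspect it at high magnification. Clusters of healthy vacuoles mean that survivors need longer.
3. Take the remaining plates off the scanning schedule, since movement can seed secondary plaques.
4. Read both strains together at about day 12. Fix with methanol, stain with crystal violet, and check by eye that the size filter includes small plaques.
5. For each strain, report 100 × treated plaques / DMSO plaques, with both reading times.

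Plaques that appear only late suggest tolerance. The timing rests on one mutant lineage, so let your spare plate guide the final day.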